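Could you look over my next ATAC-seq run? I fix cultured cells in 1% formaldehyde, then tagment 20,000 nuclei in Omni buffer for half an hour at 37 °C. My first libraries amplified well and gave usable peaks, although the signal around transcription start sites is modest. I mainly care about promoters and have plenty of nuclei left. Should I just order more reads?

What stands out is that your nuclei are crosslinked, yet your temperature comes from native protocols. Extra reads will not improve enrichment over background. Tagmenting at 55 °C should lift it around 1.5-fold at start sites, even though that change hurts unfixed samples. Your cells may differ, as the evidence is limited, so divide the leftover nuclei between 37 °C and 55 °C. Compare start-site enrichment, mitochondrial fraction and reads in pooled peaks, expecting the last to move little. If enrichment rises, adopt 55 °C throughout, accepting extra mitochondrial reads and slightly thinner enhancer coverage.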